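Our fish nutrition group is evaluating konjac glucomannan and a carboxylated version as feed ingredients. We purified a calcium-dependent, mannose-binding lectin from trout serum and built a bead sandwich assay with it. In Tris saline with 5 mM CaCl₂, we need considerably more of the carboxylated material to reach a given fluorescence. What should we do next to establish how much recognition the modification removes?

Retitrate both glucomannans at 5, 30 and 100 mM calcium before assigning a figure to the loss. Human mannan-binding lectin can underreport carboxylated mannan at 5 mM, despite an enormous surplus of calcium over acid groups, and higher levels close part of the gap. That is not established for your trout protein. Lectins differ, so let the series decide.

Keep calcium constant within each run, including rinses and detection. Include matched blanks, and verify that excess EDTA stops binding. Pick a blank-corrected fluorescence below saturation, then divide the carboxylated concentration needed to reach it by the native concentration needed.

If that ratio shrinks with calcium while the native curve holds still, your original buffer inflated the loss. Use the lowest level at which the ratio settles, adding concentrations as necessary. If it never changes, your first comparison stands. Report all the ratios either way.

Should 75 mM extra NaCl at 5 mM calcium mimic 30 mM calcium, suspect general charge screening. High calcium is only diagnostic, so also measure at the free calcium concentration of trout plasma.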